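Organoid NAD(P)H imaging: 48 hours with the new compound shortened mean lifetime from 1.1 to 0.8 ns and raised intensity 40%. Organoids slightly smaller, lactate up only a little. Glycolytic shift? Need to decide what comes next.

Possibly, but I'd first rule out fluorescence from the compound. A shorter lifetime fits more free NADH, but an added short-lived emitter would also give a brighter, faster signal. The other main candidate is respiratory inhibition, which makes NADH accumulate. The small lactate rise doesn't settle it, especially until you normalise to DNA or cell number, since the organoids are smaller.

I'd work in this order:

1. Image the compound at its working concentration in medium and in cell-free matrix, using identical settings. A signal is a strong warning, but a blank doesn't clear it, because compounds can concentrate in cells or fluoresce only when bound or metabolised.

2. Image organoids before dosing, over the first hour and after washout, adding a second excitation wavelength or emission band. A changed spectrum or new bright puncta suggests the compound. Speed alone won't distinguish them, as respiratory inhibitors also act within minutes, but brightening of fixed organoids on dosing cannot be metabolic.

3. Put your existing data on a phasor plot. A metabolic change should move roughly towards free NADH at about 0.4 ns, while movement in another direction suggests an extra emitter. Compare similar sizes and depths, because cores and rims differ.

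4. If those checks are clean, measure oxygen consumption and lactate production over a few hours in fresh medium. An immediate fall in respiration suggests direct mitochondrial inhibition. A gradual rise in lactate production and glucose use per cell supports a glycolytic shift. Include a death stain and EdU to see why the organoids are smaller.

5. For reference, image controls after 15 to 30 minutes with about 1 µM each of rotenone and antimycin A. Challenge treated organoids too, as they should brighten little if respiration is already blocked.

If the compound does fluoresce, try a narrower emission filter that excludes it. Failing that, rely on respiration and lactate, with labelled glucose tracing if the claim is central.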